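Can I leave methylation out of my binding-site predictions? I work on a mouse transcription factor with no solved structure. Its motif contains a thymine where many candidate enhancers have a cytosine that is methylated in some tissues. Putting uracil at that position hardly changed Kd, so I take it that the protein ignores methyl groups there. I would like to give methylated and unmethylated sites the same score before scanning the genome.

Not yet, because you could miss sites that bind well only when methylated. A complex can apparently adjust to uracil and recoup the lost energy, even though it normally reads the methyl. Evidence for this is slim and nobody knows how common it is, so test your factor.

Order roughly 60-base-pair duplexes with T:A, U:A, C:G and 5-methyl-C:G there, and get replicate Kd values. Compare RT ln[Kd(C)/Kd(5-methyl-C)] with RT ln[Kd(U)/Kd(T)], where RT is 0.59 kcal/mol at 25 °C. The cytosine comparison is the one your scores need.

Also run DNase I footprints on the T, U and methylated duplexes, labeled at one end of one strand, with no protein and with saturating protein. Check the free lanes first. Differences that emerge only on binding mean that the complex has changed.

If methylation rescues binding and gives a normal footprint, score the two states separately. If neither pair differs beyond error, binding is specific and the footprints agree, ignoring that methyl is reasonable. If neither cytosine version binds specifically, score both poorly and leave thymine methyl recognition undecided.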